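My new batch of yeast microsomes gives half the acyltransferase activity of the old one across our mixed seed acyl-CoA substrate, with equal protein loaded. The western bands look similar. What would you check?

I'd first assay old and new microsomes side by side with the same freshly thawed substrate. If the old figure is historical, the acyl-CoA mix may be what changed, since thioesters hydrolyse and polyunsaturated chains oxidise. If both batches now read low, replace the mix and check the acceptor. Store acyl-CoAs in single-use aliquots at about pH 5 to 6.

If the gap holds, the likeliest cause is a smaller share of active enzyme in the new prep, because a western detects dead protein just as well. Look for warming during breakage, a slower prep, extra thaws or harder resuspension. A twofold difference in expression also hides easily on a blot, so run 1, 1/2 and 1/4 loadings of each batch, and repeat the protein assay on both together with matched buffer blanks.

Next, consider whether the new membranes interfere with the assay. Extra thioesterase activity consumes acyl-CoA, while a different lipid content changes how much is free. Run three protein amounts at two short times, keeping conversion below about 15%, and include a no-acceptor control to look for free fatty acid. Then mix the batches equally. Activity near their average suggests less active enzyme, whereas a clearly lower value suggests an inhibitor or competing reaction. In that case, dilute the new microsomes in cold buffer, pellet at 100,000 g for an hour and reassay.

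Because your substrate is a mixture, also compare both batches with oleoyl-CoA alone, at around 20 µM, or compare their product profiles. A uniform drop fits less active enzyme. A selective one suggests a different contribution from the yeast's own acyltransferases, which empty-vector microsomes will help reveal.

If the new batch is linear, has the same preferences and sits well above background, use it and normalise to a reference aliquot of the old one. Otherwise, remake it from a fresh transformant, match the old harvest density and induction time, and snap-freeze small aliquots for storage at -80 °C.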